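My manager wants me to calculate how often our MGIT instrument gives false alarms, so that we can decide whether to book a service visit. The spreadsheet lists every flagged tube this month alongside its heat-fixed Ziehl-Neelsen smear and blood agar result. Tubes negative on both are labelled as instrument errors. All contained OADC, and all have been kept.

I cannot blame the instrument yet. Heat and albumin secure broth smears badly, so those negatives may reflect bacilli lost during staining. I will remake them, air-dry them, heat for 2 hours at 65°C, and then apply UV-C directly to make the broth's albumin adhesive. That takes 10 minutes in a crosslinker near 3.5 mW/cm², or at least 4 hours under our closed cabinet's germicidal lamp. After staining them alongside uninoculated medium, I will recalculate. Remaining negatives stay provisional until I have checked that sparse cultures stain well after irradiation.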